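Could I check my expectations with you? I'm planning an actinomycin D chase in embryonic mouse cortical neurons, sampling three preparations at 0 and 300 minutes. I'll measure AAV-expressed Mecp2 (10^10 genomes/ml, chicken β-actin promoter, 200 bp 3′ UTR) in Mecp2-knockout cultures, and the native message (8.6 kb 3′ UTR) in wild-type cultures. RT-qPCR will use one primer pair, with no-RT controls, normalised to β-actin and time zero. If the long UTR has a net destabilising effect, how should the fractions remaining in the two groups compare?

Actinomycin D blocks transcription from both chromosomes and AAV episomes, so each group reports decay of existing message. Normalising to time zero removes differences in starting abundance, and β-actin decay largely cancels if it is similar in both cultures.

Vector DNA could amplify with the shared primers and make the viral message look falsely stable. It would need to supply an appreciable share of the signal, which the no-RT controls will reveal. After DNase treatment, a gap of five cycles or more means roughly 3% or less, too little to matter.

The shared primers will also detect native transcripts ending at earlier polyadenylation sites. These could narrow the difference, but the long form is prominent in neurons, and dilution would not reverse the direction.

The native message in wild-type cultures should therefore have a smaller fraction remaining at 300 minutes than the short-UTR viral message. Purely for illustration, half-lives of three and ten hours would leave about 31% and 71% against a stable reference. The gap will be smaller if both decay slowly. Since the transcripts also differ in their 5′ ends and splicing, that result would support the UTR explanation without isolating it.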